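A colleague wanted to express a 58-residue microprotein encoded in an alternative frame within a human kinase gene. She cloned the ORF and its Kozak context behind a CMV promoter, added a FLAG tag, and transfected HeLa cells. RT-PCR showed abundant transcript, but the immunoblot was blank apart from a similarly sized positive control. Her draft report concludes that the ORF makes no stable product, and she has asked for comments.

The conclusion is premature because the clone omits the native leader. Recognition of an internal start can depend on sequence well outside the Kozak motif, so ribosomes may be passing over it. Restoring that sequence can help even when it introduces competing AUGs.

The essential revision is to test two more plasmids beside the original. One should carry all native sequence from the transcript's 5′ end through the ORF. The other should match it but have the upstream AUGs mutated, which is worth trying for yield because those AUGs still repress. Hold the 3′ sequence constant, measure protein and mRNA, and verify that any new band disappears when the ORF's start is mutated. If expression returns, an unrelated AUG-free leader of equal length and GC content will help distinguish sequence from length.

She should stay with DNA transfection, since the advantage may weaken with mRNA delivery and invert in lysate. The effect rests on limited evidence and its mechanism is unknown, but these plasmids will show whether it applies to her gene.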